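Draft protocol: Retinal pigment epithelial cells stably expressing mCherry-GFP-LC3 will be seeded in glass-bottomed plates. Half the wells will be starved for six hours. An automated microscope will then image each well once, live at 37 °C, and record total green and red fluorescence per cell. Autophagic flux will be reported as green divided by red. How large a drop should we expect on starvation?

Comments: The quantity you divide by is exposed to the very process you want to detect. In that arrangement, a real effect can vanish because both terms shift. Something similar happens when leaf sprays are ranked by spread diameter over droplet diameter: surfactant widens the footprint, but can also swell the droplet with bubbles, so better wetting earns no better score.

Your unsteady divisor is mCherry, which lysosomes break down after their acid has dimmed GFP. In flow cytometry, six hours can remove about a fifth of the green and nearly as much red, leaving a ratio only a few percent lower. You might then call these cells unresponsive. Results differ among laboratories, and your cells and instrument differ too, so regard a small drop as a possibility to test. Measure the two losses separately:

1. Prepare cells expressing mCherry-GFP without LC3, and treat and image them identically.
2. Run a starvation time course to see whether, and when, red falls.
3. For each line and colour, divide starved intensity by same-plate fed intensity.
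4. Divide the LC3 value by the control value to get R.
5. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry).
6. Include bafilomycin A1, which should largely prevent both losses.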